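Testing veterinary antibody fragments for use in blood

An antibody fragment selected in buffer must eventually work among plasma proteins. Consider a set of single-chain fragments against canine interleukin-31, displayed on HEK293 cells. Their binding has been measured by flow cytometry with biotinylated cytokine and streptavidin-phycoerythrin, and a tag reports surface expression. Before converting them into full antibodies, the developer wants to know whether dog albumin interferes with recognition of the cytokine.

The natural test is to add albumin and look for a drop. However, concentrated albumin can itself increase the fluorescence of cells that bind target, offsetting a real loss. Non-binding cells do not share this increase, so subtracting their signal cannot remove it. The baseline must come from another binder.

1. Choose a reference that recognizes the same cytokine but not albumin, preferably from a different scaffold. Confirm that the display tag has no albumin affinity.

2. Fix the cytokine concentration and prepare albumin at 0, 5, 50, 200, 400 and 600 µM. Test the candidates and the reference at every point, alongside the parental scaffold and a fragment against an irrelevant antigen.

3. Examine the controls. Brightening negatives suggest nonspecific staining. Flat negatives with a rise common to candidate and reference indicate an assay effect. A candidate that declines against a steady or climbing reference suggests competition.

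4. Calculate S = (signal − background)/display level, then R = S(with albumin)/S(without albumin), and finally Q = R(candidate)/R(reference). A candidate with Q near one tolerates albumin as well as the reference. This approximate, unvalidated correction assumes that both are enhanced proportionally, so match their target occupancy where possible and try a second reference.

5. Compare declines with the model for mutually exclusive binding, occupancy = T/[T + Kt(1 + A/Ka)]. T and A denote free cytokine and albumin, and Kt and Ka their dissociation constants. Albumin binding too weak to detect at a few micromolar may still compete at 600 µM.

6. Describe a common rise as retained binding. An affinity claim requires cytokine titrations with separately fitted plateaus, or independent kinetics.

The increase is known from limited work with staphylococcal display, and its cause is untested. On mammalian cells, or in whole serum, the reference curve determines whether any correction is needed.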